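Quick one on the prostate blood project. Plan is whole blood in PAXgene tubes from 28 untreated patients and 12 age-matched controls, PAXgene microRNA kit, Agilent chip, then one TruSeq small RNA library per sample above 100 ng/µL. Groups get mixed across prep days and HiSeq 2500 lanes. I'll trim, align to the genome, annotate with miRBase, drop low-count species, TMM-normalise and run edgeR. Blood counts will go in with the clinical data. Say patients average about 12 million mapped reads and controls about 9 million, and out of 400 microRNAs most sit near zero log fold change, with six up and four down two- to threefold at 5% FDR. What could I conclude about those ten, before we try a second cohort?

The first thing I notice is that this is whole blood with no step to block red-cell microRNAs, so miR-486-5p and a few others, such as miR-92a and miR-451a, will probably take most of your reads. That could matter if they left too little depth for everything else, or if a shift in their share made the other species appear to move together.

Neither looks likely here. Even if they took roughly 90%, you would have about a million reads per sample for the rest, which is enough for moderately expressed species, and you are dropping the low counts. TMM is designed for this sort of compositional imbalance and needs most species to be unchanged, which fits your bulk near zero and your hits in both directions. The difference between 12 and 9 million reads is modest and is handled by edgeR's library-size offsets, while mixing the groups across days and lanes keeps batch from tracking with diagnosis.

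So you can conclude that these ten microRNAs differ in relative abundance in whole blood between untreated patients and age-matched controls in this cohort. At 5% FDR, you would expect most or all to be real differences, although the two- to threefold estimates may shrink on replication because you selected the strongest results from 40 people.

Whole-blood microRNA comes overwhelmingly from blood cells, so describe them as a blood signature associated with the disease, without claiming a tumour origin. Your blood counts will help show whether any of them track cell proportions, which bears on how you explain them. They are good candidates to take forward. Fix the list, the expected directions and the analysis now, and let the second cohort test how well they separate patients from controls.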